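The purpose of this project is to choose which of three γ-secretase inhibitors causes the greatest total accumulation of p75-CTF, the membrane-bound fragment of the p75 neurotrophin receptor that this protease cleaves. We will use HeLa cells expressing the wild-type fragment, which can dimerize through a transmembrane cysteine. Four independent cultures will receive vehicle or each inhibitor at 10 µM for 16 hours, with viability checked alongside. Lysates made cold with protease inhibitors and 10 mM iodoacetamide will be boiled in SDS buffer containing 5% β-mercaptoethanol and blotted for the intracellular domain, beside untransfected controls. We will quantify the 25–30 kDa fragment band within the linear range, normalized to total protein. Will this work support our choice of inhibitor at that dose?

An inhibitor that raises the amount of p75-CTF also crowds it in the membrane, so your treated cultures could hold a larger share as dimer than the vehicle cultures. If those dimers survived on the gel, they would run at roughly 50–60 kDa, and you would undercount the best compound most. However, the link is a disulfide, and 5% β-mercaptoethanol is about 0.7 M, ample to reduce it during boiling in SDS. Iodoacetamide caps free cysteines without locking existing disulfides, and at 10 mM it is outnumbered about seventyfold by the reductant. Both pools should therefore arrive in your 25–30 kDa band.

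Vehicle cells will also keep releasing the intracellular domain, which your antibody recognises. That product lacks the membrane anchor and outer stub, runs lower and is rapidly degraded, so it should not inflate the fragment signal. Your untransfected lanes will reveal any endogenous or nonspecific band at the same position.

Sixteen hours at 10 µM could leave one set of cultures sicker than the others, with fewer cells making the fragment. Normalizing to total protein corrects for the amount of material recovered, and your viability check would expose substantial toxicity. A compound might also alter fragment turnover by some other route, but that would still count toward total accumulation, which is what you are choosing on.

Finally, the inhibitor bands may be many times stronger than the vehicle band, and saturation would make three different compounds look alike. Quantifying within the linear range removes that concern. They could still tie if all three fully block the enzyme, but that would be a true answer at this dose, and four independent cultures will show how any gap compares with ordinary variation.

Yes, I am confident this design can support your choice of inhibitor at 10 µM over 16 hours in these cells. The reduced band measures the total you care about, so go ahead as planned.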